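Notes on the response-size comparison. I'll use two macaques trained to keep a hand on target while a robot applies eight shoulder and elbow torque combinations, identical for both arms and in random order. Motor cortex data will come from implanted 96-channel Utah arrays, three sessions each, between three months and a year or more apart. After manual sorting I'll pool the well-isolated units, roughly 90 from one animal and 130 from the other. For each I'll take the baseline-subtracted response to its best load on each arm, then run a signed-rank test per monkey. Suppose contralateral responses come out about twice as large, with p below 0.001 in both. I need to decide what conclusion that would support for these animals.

The obvious reading is that motor cortex in both animals responds more strongly to loads on the contralateral arm. Each unit serves as its own control, the torques are matched, and the best load is selected in the same way for each arm.

What could undo this is counting the same neurons repeatedly, since the arrays stay in place and the test treats units as independent. That would be a serious concern for sessions on consecutive days. Over gaps of three months to a year or more, however, the isolated population on a Utah array largely turns over, so only a minority of units should recur.

A few repeats would slightly overstate the sample size without systematically favouring either arm. As a rough check, if a fifth of the entries belonged to duplicated pairs, the standard error would be understated by about 10%. Even a p value right at 0.001 would move only to about 0.003, and the twofold difference would remain essentially unchanged.

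The straightforward reading holds, and I can pool the sessions as planned. I will report that, in each of these two monkeys, the sampled motor cortex neurons had best-load responses about twice as large for the contralateral arm as for the ipsilateral arm, giving each animal's unit count, effect size and p value.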